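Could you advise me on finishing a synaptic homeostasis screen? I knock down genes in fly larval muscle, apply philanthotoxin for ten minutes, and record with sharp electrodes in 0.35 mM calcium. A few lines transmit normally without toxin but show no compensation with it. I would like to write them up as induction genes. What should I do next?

Retest every hit at 1.5 mM calcium. A complete block in your saline can vanish there, despite muscle specificity and normal baseline transmission. Include control larvae and toxin-free groups, keep magnesium constant, and use two-electrode voltage clamp. Divide mean evoked by mean miniature amplitude, and expect that ratio to double if miniatures halve and compensation is full.

Then incubate at 0.35 mM and record immediately upon changing to 1.5 mM. Lines that compensate fully probably induce normally but have calcium-sensitive expression. Describe those failing everywhere as required across that range, without specifying induction.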